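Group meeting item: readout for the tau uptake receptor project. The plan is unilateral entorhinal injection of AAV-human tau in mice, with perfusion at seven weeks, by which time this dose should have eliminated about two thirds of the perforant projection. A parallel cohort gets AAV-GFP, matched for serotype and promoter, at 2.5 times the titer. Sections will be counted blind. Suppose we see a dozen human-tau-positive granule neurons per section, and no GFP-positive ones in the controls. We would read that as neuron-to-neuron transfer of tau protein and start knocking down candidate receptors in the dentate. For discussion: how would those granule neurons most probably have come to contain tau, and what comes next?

Granule cells receive the perforant projection, so transferred tau protein is an obvious candidate. The alternative is that they acquired vector and made human tau themselves. Direct leakage from the injection, or ordinary transsynaptic movement of AAV, should show up at least as readily with the same capsid and promoter at 2.5 times the titer. The negative GFP cohort makes those routes unlikely, and blind counting takes care of scoring bias.

However, the cohorts also differ in whether the projection survives. Tau destroys about two thirds of it, while the GFP axons presumably remain intact. Disintegrating terminals could release whatever they contain, including residual vector or transgene nucleic acid, right beside granule cell dendrites. Raising the GFP titer does not reproduce that exposure. So the control cannot exclude vector transfer that depends on degeneration.

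Which cargo would better explain the cells? Dying axons certainly contain plenty of tau, and I am unsure how much functional vector would remain in them. But uptake of released protein should expose many neighbors and could be faint, whereas a rare vector acquisition is amplified by expression and would give scattered, clearly positive neurons. A dozen per section fits that pattern, although selective protein accumulation could too.

My working reading is that these neurons are expressing tau from vector material released during degeneration. I favor that only narrowly over protein uptake, but I am confident that this comparison would not establish protein transfer, and I would postpone the receptor knockdowns.

Next I would combine human tau staining with sensitive in situ hybridization for the transgene RNA in the same granule cells, using the injected entorhinal cortex as the positive control. Transcript in those cells would point to local expression. If they consistently contain protein without transcript, I would proceed to the receptors, preferably at a dose that spares the projection.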